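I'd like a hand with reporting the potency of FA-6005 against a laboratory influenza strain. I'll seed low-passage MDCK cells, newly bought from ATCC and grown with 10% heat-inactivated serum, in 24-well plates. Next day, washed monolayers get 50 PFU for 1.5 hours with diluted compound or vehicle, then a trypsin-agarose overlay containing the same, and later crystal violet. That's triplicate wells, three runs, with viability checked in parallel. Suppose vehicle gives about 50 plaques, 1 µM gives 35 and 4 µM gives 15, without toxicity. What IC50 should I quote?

The counts give me 30% inhibition at 1 µM and 70% at 4 µM. If the resulting IC50 later proved wrong despite good vehicle and viability controls, what could I have missed?

Mycoplasma is one candidate, because it can alter cells and virus growth without visibly harming a monolayer. But these are low-passage cells newly bought from a supplier that tests for it, so there has been little opportunity for contamination. It would also have to change the response to the compound, since a general change in plaque efficiency would largely cancel against vehicle. With about 50 plaques from 50 PFU in healthy monolayers, I have no reason to suspect that.

The other step those controls cannot see is whether compound exposure lasts while plaques develop. Removing it after adsorption could badly understate potency, but here it is also in the overlay, so that concern does not hold. The lack of toxicity also argues against plaques disappearing because the cells are sick.

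Half inhibition lies midway between the two doses on a logarithmic scale, at the square root of 1 × 4. I would therefore quote an IC50 of about 2 µM by plaque reduction in MDCK cells, naming the strain and stating that compound was present during adsorption and in the overlay. I would take the confidence interval from fits to the full dilution series across the three runs, or label the value as interpolated if these are the only two doses.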